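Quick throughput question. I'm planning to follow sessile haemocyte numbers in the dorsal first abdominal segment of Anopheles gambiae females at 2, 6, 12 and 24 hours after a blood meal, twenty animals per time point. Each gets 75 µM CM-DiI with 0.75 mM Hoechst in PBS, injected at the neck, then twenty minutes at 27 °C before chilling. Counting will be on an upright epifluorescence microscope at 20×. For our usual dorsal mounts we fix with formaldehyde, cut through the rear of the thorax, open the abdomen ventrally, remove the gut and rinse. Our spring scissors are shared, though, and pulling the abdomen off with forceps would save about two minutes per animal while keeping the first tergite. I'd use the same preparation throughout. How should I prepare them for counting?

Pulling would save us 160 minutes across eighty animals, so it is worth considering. The comparison assumes, though, that our usual mount shows the first segment faithfully. That segment adjoins the thorax, so both methods damage tissue right beside the counting field. Pulling might also strip away attached cells, but cutting is not automatically harmless.

Nothing in the protocol would warn us of the main difficulty, which has shown up experimentally but has not been widely tested. CM-DiI is selective for haemocytes in the intact animal, but flight muscle disrupted during dissection takes it up too, and its fluorescence hides cells in the thorax and first abdominal segment. We should not count on fixation or rinsing to prevent that. Nor would a uniform method ensure that we missed the same fraction at each time.

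So let's use neither dissection. After the twenty minutes at 27 °C, chill each female, restrain her dorsal side up with the wings aside, and count through the cuticle at 20× within fixed segment boundaries. A few spare animals counted intact, then dissected and recounted, will show how much our usual mount hides. We should also confirm that cells are visible at both 2 and 24 hours after feeding, since the abdomen changes as the meal is digested.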